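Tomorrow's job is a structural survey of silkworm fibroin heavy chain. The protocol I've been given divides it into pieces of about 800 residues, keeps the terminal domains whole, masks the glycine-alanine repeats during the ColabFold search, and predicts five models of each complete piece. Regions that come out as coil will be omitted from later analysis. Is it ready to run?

The regions being judged are the very ones hidden from the search. Whenever a predictor draws on related sequences, withholding them pushes it towards a shapeless answer. I could end up omitting most of fibroin because of my own input.

Unmasking alone may not help, since ColabFold's MMseqs2 can itself leave low-complexity repeats almost unaligned, probably by suppressing biased matches.

So it isn't ready. I'll keep the piece sizes, remove the mask, and add Jackhmmer searches of UniRef90, small BFD and MGnify, which may recover far more repeat sequences. I'll compare the merged alignment with the default residue by residue, then predict five models with eight ensemble passes. No repeat gets omitted before that comparison, and any fold that recurs across models and pieces stays in as a hypothesis.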